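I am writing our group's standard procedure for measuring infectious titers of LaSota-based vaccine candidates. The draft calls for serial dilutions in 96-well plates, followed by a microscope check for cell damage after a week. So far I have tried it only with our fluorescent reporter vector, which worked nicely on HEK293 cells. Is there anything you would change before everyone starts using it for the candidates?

Specify adherent Vero cells in serum-free, glutamine-supplemented VP-SFM. Inoculate with 1 µg/mL TPCK-trypsin present, including in mocks, and on days 4 and 7 score aggregates or monolayer disruption absent from those mocks. Your reporter can make HEK293 look adequate although a candidate only rounds occasional cells there, causing missed positives and an underestimated titer. DF-1 may reveal no infection whatsoever. Because visibility varies with construct and medium, and the evidence is narrow, require a triplicate comparison of cells and media for every new candidate, using that candidate as the positive control.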